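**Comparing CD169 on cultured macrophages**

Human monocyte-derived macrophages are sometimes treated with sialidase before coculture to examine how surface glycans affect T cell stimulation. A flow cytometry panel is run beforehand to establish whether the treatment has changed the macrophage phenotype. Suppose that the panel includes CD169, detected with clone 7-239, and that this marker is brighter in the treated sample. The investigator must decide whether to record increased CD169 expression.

The enzyme in this protocol removes the very ligands that CD169 binds on its own cell. Those neighboring sialic acids can shield the receptor from 7-239, high affinity notwithstanding, so a brighter signal may simply reflect exposure. Expression is better judged with 7D2, whose staining changes little on desialylation. Both antibodies block ligand binding, so that property is no guide to choosing between them.

Prepare enzyme-treated and buffer-only cells from each donor and confirm a fall in MAL-II binding. Titrate each clone on both preparations, always in separate tubes. After background subtraction, divide the treated median by the control median for each clone. The 7-239 ratio divided by the 7D2 ratio is a rough index of unmasking. Values consistently above one, with 7D2 nearly constant, indicate that existing receptors have become more accessible. A marked increase with both clones calls for surface biotinylation and immunoblotting.

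This behavior is known only from an overexpressing cell line. Primary macrophages require their own validation, including a check that CD169-dependent binding of GM3 liposomes rises.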